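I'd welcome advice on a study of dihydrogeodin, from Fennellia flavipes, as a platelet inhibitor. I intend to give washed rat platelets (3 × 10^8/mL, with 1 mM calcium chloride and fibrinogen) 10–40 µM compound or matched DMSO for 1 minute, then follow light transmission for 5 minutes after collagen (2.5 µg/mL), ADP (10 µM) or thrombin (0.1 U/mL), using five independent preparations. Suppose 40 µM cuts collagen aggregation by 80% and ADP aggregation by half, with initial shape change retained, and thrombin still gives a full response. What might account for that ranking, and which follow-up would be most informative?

A full thrombin response shows that the platelets remain functional and that integrin αIIbβ3 can still bind fibrinogen, which argues against general toxicity or direct integrin blockade. Retained shape change suggests that initial activation also survives.

The ranking instead follows dependence on amplification. Low-dose collagen relies heavily on released ADP and thromboxane, whereas thrombin at this dose can largely bypass both. ADP triggers shape change through P2Y1 but needs P2Y12 for sustained aggregation. Cyclooxygenase inhibition alone fits less well, because ADP aggregation in washed platelets with millimolar calcium needs little thromboxane. A modest rise in cyclic nucleotides or inhibition of PI3K could also give your pattern.

The leading explanation is therefore weakened P2Y12-dependent amplification. The most informative follow-up is to measure VASP phosphorylation with and without compound in resting, PGE1-treated and PGE1-plus-ADP-treated platelets, using cangrelor as a comparator. If the compound stops ADP from reversing the PGE1 signal, it probably acts at P2Y12 or Gi. Increased phosphorylation without ADP points to cyclic nucleotides, and no change points downstream, towards PI3K–Akt or Rap1.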